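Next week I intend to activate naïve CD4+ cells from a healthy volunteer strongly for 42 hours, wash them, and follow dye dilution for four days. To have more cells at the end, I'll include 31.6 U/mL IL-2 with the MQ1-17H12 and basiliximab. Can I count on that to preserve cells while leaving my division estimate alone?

These are the conditions in which added IL-2 improves survival without detectably prolonging division, so I have good reason to expect both. An undetectable change isn't a guarantee of none, so I'll run blockers-only wells alongside. Dividing each generation's absolute live count by 2^i, for generation i, gives me C_i. I want a higher late ΣC_i with IL-2 and an unchanged mean division number, Σ(i × C_i)/ΣC_i. If the mean climbs, my first move will be to try less IL-2. I'm going ahead with that comparison on the plate.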